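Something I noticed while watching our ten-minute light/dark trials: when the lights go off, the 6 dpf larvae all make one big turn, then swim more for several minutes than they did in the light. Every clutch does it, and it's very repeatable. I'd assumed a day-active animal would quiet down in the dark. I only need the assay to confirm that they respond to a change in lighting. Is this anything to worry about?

No, that's exactly what healthy larvae do at 6 dpf, and it shows that your assay is working. The big turn is called an O-bend, and the minutes of extra swimming are the dark phase of the visual motor response, usually interpreted as a search for light. Your intuition holds over longer periods: activity subsides in sustained darkness, and they're much quieter at night.

I'd keep the protocol as it is. For a simple readout, compare each larva's distance moved in the two minutes after lights off with the two minutes before, averaged over three or four cycles. Give them 20 to 30 minutes to settle first, and test at a similar time each day, since baseline activity varies. You'll probably also see a brief startle followed by a lull when the lights return, which is normal too.

The extra swimming confirms that they detect the change in lighting, but even eyeless larvae can show some of it through photoreceptors in the brain. If you ever need to demonstrate vision itself, use an optokinetic test.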